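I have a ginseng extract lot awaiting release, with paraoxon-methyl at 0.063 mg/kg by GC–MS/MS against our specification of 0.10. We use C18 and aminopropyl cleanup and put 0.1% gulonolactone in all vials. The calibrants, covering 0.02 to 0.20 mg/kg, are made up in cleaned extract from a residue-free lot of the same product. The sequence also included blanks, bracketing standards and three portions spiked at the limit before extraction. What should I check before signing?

Your ordinary batch review is enough, and the value to review is 0.063 mg/kg.

Paraoxon-methyl needs extra care when a herbal extract is quantified against standards in plain solvent. It can then read about half its true level, as can fenchlorphos oxon, possibly because gulonolactone and matrix together suppress the response. Your calibrants contain the same product matrix and protectant as your sample, so any such suppression is already built into the curve. Doubling the result would correct it twice and could reject a good lot.

Go through the sequence in this order.

1. Confirm that the reagent blank and the unspiked ginseng blank show no interfering peak or carryover.
2. Check that the sample's retention time and ion ratios agree with the calibrants within your method's tolerances.
3. Back-calculate the calibrants and inspect their residuals, including the lowest level. Your sample must lie within the range that passes.
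4. Check that the bracketing standards meet your drift criterion.
5. Calculate each spike's recovery as 100 × (spiked result − unspiked result)/amount added. Require a mean of 70–120% and an RSD of at most 20%. These spikes reveal extraction and cleanup losses, which calibrants made after cleanup cannot cover. If recovery is low, investigate the preparation before reporting.
6. Verify the sample mass, final volume and dilution factor, and compare the result with the specification under your usual rule for measurement uncertainty.

If those checks pass, report 0.063 mg/kg and sign off this analyte as compliant. Being above half the limit is no reason to hold this lot, and you have no need for extra injections without protectant.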